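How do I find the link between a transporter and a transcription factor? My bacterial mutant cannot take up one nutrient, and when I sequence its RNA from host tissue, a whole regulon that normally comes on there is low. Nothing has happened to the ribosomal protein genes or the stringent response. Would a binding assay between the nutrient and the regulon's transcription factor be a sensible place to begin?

Going straight to binding assays is common, but it overlooks that your mutant may have stopped inducing genes altogether. Even idle cells can retain normal proportions of ribosomal and stringent-response RNA. Equip both strains with an unrelated inducible reporter, then trigger it within the host, early in one group and at your sampling time in another. Include vehicle controls, check viability, and compare the percentage of responding cells with wild type at each time. Live mutants that lose an initial response, while wild type retains it, are probably quiescent. Look for a specific link if they keep responding.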